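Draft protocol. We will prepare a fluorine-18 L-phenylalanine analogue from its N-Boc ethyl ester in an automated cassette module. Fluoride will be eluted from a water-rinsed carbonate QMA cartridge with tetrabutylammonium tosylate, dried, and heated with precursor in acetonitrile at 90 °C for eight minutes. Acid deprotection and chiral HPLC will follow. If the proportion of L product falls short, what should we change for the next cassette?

Comments. This draft exposes a molecule with several reactive sites to conditions chosen for just one. Some material may then end up as a related compound, at the intended one's expense. Enzymatic digestion of transfer RNA probably does something comparable, turning part of certain modified uridines into an unidentified heavier product that escapes the count.

Here the related compound would be the D enantiomer. Tosylate carries basic anions off the resin, and these probably remove the alpha proton. Tyrosine-type Boc methyl esters emerge nearly racemic with tosylate or hydroxide alike. Your ester may behave similarly, in which case cassettes spent on elution would gain little, but that needs checking.

1. Confirm that a racemic standard resolves, and compare the enantiomeric excess of precursor and product. Run a standard of known purity through deprotection to isolate the loss due to labeling.
2. Keep the water-only rinse, using 2 mL for a 46 mg cartridge. Bicarbonate conditioning makes the aqueous eluate more basic.
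3. If labeling causes a large loss, change protection first. Try the N-trityl tert-butyl ester, which exceeds 99% in tyrosine analogues even with hydroxide, and repeat the comparison.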